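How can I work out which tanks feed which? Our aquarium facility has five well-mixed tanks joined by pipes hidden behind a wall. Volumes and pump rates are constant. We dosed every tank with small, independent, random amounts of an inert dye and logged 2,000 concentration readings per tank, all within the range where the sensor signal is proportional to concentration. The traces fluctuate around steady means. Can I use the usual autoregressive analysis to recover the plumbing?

At fixed flow, a pipe carries dye in proportion to its source's concentration, so your couplings are linear. Go ahead with partial directed coherence. It can invent links across a network when some couplings are nonlinear, even after surrogate testing, but your pumps and sensors exclude that cause.

Fit a multivariate autoregressive model, choose its order by the Bayesian information criterion, and test each link against at least 100 phase-randomised surrogates. Reports on performance vary, so check on simulated tanks that nonexistent pipes appear no more often than your significance level allows.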